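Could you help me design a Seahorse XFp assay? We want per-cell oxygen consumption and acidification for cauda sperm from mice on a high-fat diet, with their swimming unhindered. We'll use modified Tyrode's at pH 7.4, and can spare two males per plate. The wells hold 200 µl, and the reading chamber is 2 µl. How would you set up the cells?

Start from the fact that your sample fills a much larger volume than the one being read. Anything evenly dispersed contributes only in proportion to the volume captured, which for you is 1%. The million sperm typical of an attached assay would leave 10,000 under the sensor, and a dietary effect could vanish into the noise.

Leave them free, and load about eight million per well. Two males should cover six wells. Pipette 80 µl at 100 × 10⁶/ml into uncoated wells, spin at 1,300 × g for a minute in each orientation, and replace the supernatant with 200 µl of assay medium, resuspending the cells.

That sounds suffocating, but mixing for two minutes and waiting for one restores oxygen between three-minute readings, and rates hold steady. When the run ends, mix each well, count 10 µl, and divide its rates by the number of sperm in 2 µl.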